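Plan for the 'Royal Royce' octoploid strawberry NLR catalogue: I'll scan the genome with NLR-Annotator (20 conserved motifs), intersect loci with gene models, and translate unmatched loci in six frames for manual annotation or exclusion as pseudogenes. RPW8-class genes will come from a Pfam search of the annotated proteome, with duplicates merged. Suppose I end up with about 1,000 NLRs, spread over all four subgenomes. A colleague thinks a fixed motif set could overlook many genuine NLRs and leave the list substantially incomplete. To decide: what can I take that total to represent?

NLR-Annotator searches genomic sequence for ordered combinations of short motifs, anchored on the NB-ARC domain. These motifs include parts of the nucleotide-binding switch that are conserved across flowering plants, and a locus need not match all 20. Because the scan is independent of gene models, it also finds loci that the annotation missed.

For the list to be substantially incomplete, a large strawberry NLR family would have to have lost several of those motifs together. That is unlikely, since most NLR diversification occurs in the leucine-rich repeats and accessory domains. The main group liable to be missed, the RPW8 class, has its own Pfam search. Some highly divergent or truncated genes will escape, but they should not change the scale of the total.

I can take about 1,000 as a near-complete count of recognisable NLR genes in this assembly. It counts homoeologous copies separately, so it averages about 250 per subgenome, a reasonable figure for a diploid Rosaceae genome. The plan can go ahead as written.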